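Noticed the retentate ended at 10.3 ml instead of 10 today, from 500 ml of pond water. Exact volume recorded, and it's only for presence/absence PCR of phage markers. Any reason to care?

No, carry on as planned. You concentrated the sample about 48.5-fold instead of 50-fold, a difference of 3%. That amounts to roughly 0.04 of a PCR cycle, which is far smaller than the normal variation in phage recovery, extraction or replicate reactions. The extra liquid doesn't mean you've lost any phage, either.

Extract your usual volume and use the usual amount of template. There's no need to concentrate it further, as the extra handling could easily lose more than you'd gain. If you ever want to estimate concentrations from this sample, just use the recorded 10.3 ml in the calculation.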